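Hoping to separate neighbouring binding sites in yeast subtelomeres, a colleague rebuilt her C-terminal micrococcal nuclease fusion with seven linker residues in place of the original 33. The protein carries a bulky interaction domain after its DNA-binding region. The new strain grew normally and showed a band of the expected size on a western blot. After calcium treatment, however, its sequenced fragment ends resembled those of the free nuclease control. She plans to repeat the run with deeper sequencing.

More reads are unlikely to help, because the shortened linker is the first suspect. The bulky domain may hold the nuclease too far from DNA, a defect that neither growth nor blotting would reveal. That explanation is unproven, so she should compare both strains and free nuclease on a gel after calcium addition. If only the original fusion digests promptly, she should return to all 33 residues, epitope included. Trimming is an unreliable route to resolution. For a different cut pattern, she should try the long linker at the N terminus.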